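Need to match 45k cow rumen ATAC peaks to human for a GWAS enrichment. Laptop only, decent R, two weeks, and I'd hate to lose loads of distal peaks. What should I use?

Use UCSC command line liftOver with a relaxed threshold and a reciprocal check, then do the rest in R. It will handle 45,000 peaks in minutes on a laptop (use WSL on Windows). Avoid rtracklayer's liftOver here, as it splits peaks at every alignment gap.

First confirm your assembly. ARS-UCD1.2 is bosTau9, so you'd need the bosTau9ToHg38 and hg38ToBosTau9 chains. Give each peak a unique ID and make the chromosome names match the chain, since Ensembl names lack the chr prefix.

Lift 200 bp windows centered on the summits with -minMatch=0.1. The default of 0.95 is meant for assemblies of one species and would discard many distal peaks. Lift the results back, keep those that overlap their original peak, and drop any that have grown more than about twofold. Resize survivors to 500 bp, and repeat at minMatch 0.5 as a sensitivity check. Report recovery separately for promoter and distal peaks, expecting some real distal loss.

Some failures will just be regions the chains miss, which an independently built alignment can recover. Query them against Ensembl's mammalian EPO alignment through the REST API from R, matching assemblies first. The gain for cow is uncertain, so try a few hundred. If it's worthwhile, add windows that align to human bases, spot-check flanking gene order, and run the enrichment with and without them.

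For enrichment, I'd use stratified LD score regression with the baselineLD model, which is Python but manageable on a laptop. Include an annotation for all mappable cow peaks from several tissues, or for matched random cow regions mapped the same way. This matters because alignable sequence is already enriched for heritability. Judge the rumen annotation by its coefficient, and check that your coordinates match the LD reference build, often hg19. If the GWAS is too small for that, compare overlap with lead SNPs and their LD proxies against controls matched for allele frequency, LD and TSS distance.

If distal recovery is still poor, halLiftover with HALPER can rebuild fragmented orthologs, but the large Cactus alignment makes it a job for a borrowed server. I'd spend the first three days on mapping and leave the rest for enrichment. Humans have no rumen, so overlap with esophagus and other epithelial open chromatin is a useful check on which mapped regions are active.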